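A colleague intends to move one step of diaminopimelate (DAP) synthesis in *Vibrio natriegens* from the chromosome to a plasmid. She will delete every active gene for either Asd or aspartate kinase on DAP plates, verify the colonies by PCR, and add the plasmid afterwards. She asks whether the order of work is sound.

The last deletion is the weak point. In this species it yields no mutants despite added DAP, for unknown reasons, though the evidence is slim and covers one strain.

She should attempt that deletion in two parents at once. One carries a complementing copy without the guide target or homology arms. The other carries empty vector and receives DAP, lysine, threonine and methionine. Only PCR-confirmed, DAP-dependent mutants from the fed parent would justify her order. Otherwise she should try putting the plasmid in first, a standard approach that remains unproven here.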